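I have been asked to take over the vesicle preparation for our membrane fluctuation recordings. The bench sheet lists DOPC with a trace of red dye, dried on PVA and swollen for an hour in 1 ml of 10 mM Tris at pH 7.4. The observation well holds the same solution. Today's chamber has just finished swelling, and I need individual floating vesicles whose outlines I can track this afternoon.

Normally I would tap the chamber, and the weakness of tapping is that it can bring vesicles off in bunches. That happens with around 150 mM NaCl, where they swell into packed domes that remain joined to the PVA. In that case I would want a sparse lipid film and a soft pipette flow just above it, with no knocks.

What is actually in this chamber? The sheet says 10 mM Tris, and the observation well matches it. That is low salt, so the DOPC should already have formed separate, closed spheres. Tapping suits this preparation, and I have no reason to remake the film.

I will treat the observation well with 3 mg/ml beta-casein for five minutes so that the vesicles do not burst on the glass. Meanwhile, I will take my usual look at the film and a few micrometers above it. Then I will tap gently and carry the suspension across with a cut tip. Once I have found clean, single vesicles of around 10–100 µm, I can start recording.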